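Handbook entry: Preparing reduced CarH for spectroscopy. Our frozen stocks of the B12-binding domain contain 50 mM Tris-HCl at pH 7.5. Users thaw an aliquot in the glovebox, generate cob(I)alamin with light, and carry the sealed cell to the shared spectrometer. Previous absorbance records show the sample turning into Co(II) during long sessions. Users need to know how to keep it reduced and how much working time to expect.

1. **Exchange thoroughly into phosphate before illuminating.** This matters most, because Co(I) decays faster in Tris, where it lasts only about an hour at room temperature. Start with 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. Tenfold dilution still leaves 5 mM Tris.
2. **Run a Tris sample alongside.** Match pH, ionic strength, temperature, degassing and illumination. Repeatable traces in one buffer cannot reveal that buffer's contribution.
3. **Monitor 388 nm and 475 nm.** These track Co(I) and Co(II), respectively. Fit exponential traces to A(t) = A∞ + ΔA·exp(−kt), and take ln(2)/k as the half-life.
4. **Add Tris back if the rates differ.** A rate that rises with concentration implicates it.
5. **Check frozen time points by EPR.** A growing, persistent Co(II) signal confirms the product and argues against a substantial leak, though trace oxygen remains possible.
6. **Log the buffer, concentration, pH and temperature.** The working time depends on conditions. The size of the gain is not established, so measure it. Phosphate will not rescue an aerated sample.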